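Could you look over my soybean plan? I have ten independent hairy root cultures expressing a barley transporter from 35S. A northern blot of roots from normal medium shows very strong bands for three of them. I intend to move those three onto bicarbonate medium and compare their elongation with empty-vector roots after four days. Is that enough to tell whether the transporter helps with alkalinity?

Run another blot before discarding any cultures. Stress can deplete a 35S-driven transcript, so a helpful transporter could appear to do nothing. I cannot predict whether bicarbonate will do this.

Grow all ten and the vector control with and without bicarbonate, at your assay dose, and harvest three independent pools each during the elongation period. Normalise unsaturated bands to a stable loading reference, then divide treated by untreated signal to get retention. Choose the cultures with the strongest normalised bands on bicarbonate. If bands fade across cultures, a negative growth result leaves your question open.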